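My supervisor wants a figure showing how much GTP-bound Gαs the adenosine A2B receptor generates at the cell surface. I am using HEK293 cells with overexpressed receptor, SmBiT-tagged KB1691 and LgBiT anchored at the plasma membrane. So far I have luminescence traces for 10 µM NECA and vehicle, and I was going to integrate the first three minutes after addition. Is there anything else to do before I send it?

KB1691 reports Gq/11-dependent activity as well as Gs, and A2B activates both at the surface. The Gq/11 signal comes early, so your window is especially likely to overstate Gs.

Repeat the assay after 30 minutes at 37°C in 1 µM YM-254890 to block Gq/11, alongside matched DMSO controls. Keep the drug in the wells until the last reading. Normalize each well to its baseline and subtract the vehicle trace from the same pretreatment. Compare the full curves, then integrate the response remaining with YM-254890 and report that as Gs.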